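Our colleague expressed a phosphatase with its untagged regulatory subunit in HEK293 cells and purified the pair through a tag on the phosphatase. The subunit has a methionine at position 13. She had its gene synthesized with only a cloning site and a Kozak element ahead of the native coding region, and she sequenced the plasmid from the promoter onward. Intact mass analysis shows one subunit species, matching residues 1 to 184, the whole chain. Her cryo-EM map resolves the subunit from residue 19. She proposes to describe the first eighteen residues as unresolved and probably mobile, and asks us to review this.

The measured mass accounts for the entire subunit, so the residues missing from the map are present in the sample.

An untagged subunit with an early methionine does deserve a second look. When bases inherited from an older vector sit ahead of the start codon, translation may begin farther downstream. The shortened chain can still bind its tagged partner and give a good map, and its absent terminus is then mistaken for a mobile one. In that setting, one would remove the inherited bases and compare the product with a deliberate truncation.

Neither step is needed here. Her synthetic insert carries no remnant, and starting at methionine 13 would remove twelve residues, or about 1.3 kDa, which intact mass analysis would readily reveal.

Her interpretation is sound. She should build the model from residue 19, list residues 1 to 18 as present but unmodeled, and cite the mass measurement alongside the map. The words "probably mobile" suit the evidence, and she can go ahead with refinement and deposition.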